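Equal scanner noise with the lights on and off might seem to clear the lighting of blame. In deuterium magnetic resonance imaging, however, lamps can interfere in both states, probably because the wall switch leaves their drivers energised. The proper reference is the circuit disconnected at its breaker.

A plateau can be equally deceptive in bacteria. Adding repressor lowers a T7 promoter's output until it stops falling, but expression continues, at a level that depends on promoter strength. In both settings, the lowest state that the usual control can reach is still above zero.

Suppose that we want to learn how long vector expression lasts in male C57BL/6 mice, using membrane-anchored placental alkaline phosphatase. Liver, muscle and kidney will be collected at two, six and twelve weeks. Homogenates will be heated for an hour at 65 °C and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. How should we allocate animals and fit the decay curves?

A decay fit needs a known floor, and this one is set by suppressing unwanted activity. Whatever resists suppression persists as the real signal fades. Native phosphatase would be present at every harvest, like noise in both switch positions, and would differ among organs, as leak does among promoters. Curves would flatten, and expression would seem to outlast its true span. Since we cannot disconnect the native enzymes, our reference must be animals without reporter.

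Mouse kidney can retain high endogenous activity despite heat and L-homoarginine, so treat a lasting renal signal as probable background.

1. Allocate several vehicle-treated mice to each harvest, and process all their organs alongside the treated ones.
2. Calibrate with placental phosphatase standards, normalize to protein, and calculate treated minus vehicle for each organ, with confidence intervals.
3. Reserve tissue for staining at every harvest, and include a known positive.
4. Fit net activities, and estimate persistence in kidney only if its excess over vehicle is supported by staining or reporter mRNA.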